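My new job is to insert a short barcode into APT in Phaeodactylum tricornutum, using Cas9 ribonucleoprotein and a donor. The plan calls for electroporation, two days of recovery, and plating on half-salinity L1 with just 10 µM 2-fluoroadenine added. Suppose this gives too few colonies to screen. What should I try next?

I'd be tempted to change delivery, but my count comes after a survival step whose recipe rests on pathway logic. Such logic says who ought to live, without telling me how many freshly edited cells actually do. Losses on the plate look exactly like failed editing.

Here I could discard a useful guide or donor because the agar recovers too few APT-null cells. Adenine is known to improve their recovery substantially while leaving selection effective. I wouldn't have guessed that, as it harms wild type and the mutants lack its salvage enzyme. The reason is unknown.

So I'll first add 5 µg/ml adenine to the 10 µM drug plates, preferably from the outset. I'll split one transformation between the two recipes to measure the gain, with guide-free controls that should remain blank. After at least two weeks I'll genotype the supplemented plates' colonies at both alleles, confirming the barcode separately.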